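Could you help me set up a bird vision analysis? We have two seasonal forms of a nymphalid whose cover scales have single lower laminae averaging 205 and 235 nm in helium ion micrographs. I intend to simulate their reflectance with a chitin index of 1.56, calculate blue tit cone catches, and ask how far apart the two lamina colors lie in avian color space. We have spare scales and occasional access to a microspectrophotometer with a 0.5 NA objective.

Settle the wavelength positions before calculating any cone catches. Measured lamina peaks and troughs tend to lie 40–80 nm redward of spectra simulated from sections. That is enough to change which cone responds most, so the error will not simply cancel between forms.

1. Confirm the thicknesses. At each site, rotate the stage to where the lamina's visible face flips from upper to lower. Collect twelve or more values from three scales per form, without pooling cover and ground scales.
2. Simulate ideal films, whose maxima obey λ = 2nd·cosθ/(m + ½) for index n, thickness d, internal angle θ and integer m. Average across the thickness distribution and objective cone. Your objective takes off about 2.5%, giving peaks near 415 and 475 nm.
3. Move all features 40–80 nm redward. Your working predictions become roughly 455–495 and 515–555 nm. Thicknesses fitted to real spectra should likewise exceed your sections by 20–25 nm.
4. Spend your instrument time on calibration. Pair underside spectra with sections over several thicknesses, fit one offset in either wavelength or thickness, and verify it on reserved specimens. The published range comes largely from one setup, and labs do not all agree, so let your own value replace it.
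5. Generate calibrated spectra for the bird's viewing geometry. Multiply reflectance by the illuminant and each cone's sensitivity, then integrate over wavelength. Repeat across the plausible offsets to see whether your conclusion survives.

Nobody has established why the shift occurs. Residual tilt of 5° accounts for only about 1 nm of thickness, and allowing for metal coating enlarges the discrepancy. If shapes disagree or offsets scatter, investigate, including a pigment check in index-matched oil.

The correction covers only 400–700 nm, so measure the ultraviolet directly. Also describe your result as a comparison of laminae, since the wing a bird sees depends on pigments and scale stacking too.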